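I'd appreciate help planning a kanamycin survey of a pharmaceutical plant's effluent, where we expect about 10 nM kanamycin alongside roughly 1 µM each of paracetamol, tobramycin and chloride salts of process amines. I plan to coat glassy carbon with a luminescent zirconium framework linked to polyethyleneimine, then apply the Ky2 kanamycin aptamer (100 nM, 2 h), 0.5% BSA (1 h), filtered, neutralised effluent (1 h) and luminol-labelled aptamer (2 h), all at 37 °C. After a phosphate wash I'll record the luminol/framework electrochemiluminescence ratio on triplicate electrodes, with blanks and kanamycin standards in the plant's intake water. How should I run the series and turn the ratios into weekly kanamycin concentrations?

Let's follow a kanamycin molecule onto the electrode. It has an hour to find a Ky2 site, but it arrives with about a hundred tobramycin molecules. Tobramycin is a deoxy derivative of kanamycin B, and Ky2 binds it about as well as kanamycin, with dissociation constants of roughly 100 nM. At those affinities, tobramycin fills roughly 90% of the sites, leaving our molecule and its fellows about 1%. For kanamycin to dominate, we would need selectivity of about a thousandfold.

Next comes a two-hour wait in labelled aptamer, then a wash. Our molecule can dissociate throughout, but so can tobramycin, and we have no reason to expect these steps to favour kanamycin enough. Wherever tobramycin recruits the label, it mimics kanamycin, and wherever it merely occupies a site, it masks it. Intake-water standards experience none of this competition, so they could give an excellent curve that does not apply to the effluent.

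Could the process amines act as co-reactants, or paracetamol quench the emission? Both would need to be present during the reading. They start at only micromolar levels and are largely removed by the solution changes, while polyethyleneimine remains abundant, so they should matter little.

We therefore cannot turn these ratios into weekly kanamycin concentrations. They will mostly reflect tobramycin, probably near saturation, and give a large overestimate that barely follows kanamycin. Dilution preserves the hundredfold excess, and standard addition cannot separate the two contributions. We can confirm this by comparing blank, 10 nM kanamycin, 1 µM tobramycin and their mixture, expecting the last two to look alike. For the survey, we should collect weekly composites in polypropylene, since aminoglycosides stick to glass, and use weak cation-exchange cleanup followed by HILIC or ion-pair LC-MS/MS. With an internal standard and matrix-matched calibration around 1–100 nM, we can quantify the expected 5 µg/L or so separately from tobramycin.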